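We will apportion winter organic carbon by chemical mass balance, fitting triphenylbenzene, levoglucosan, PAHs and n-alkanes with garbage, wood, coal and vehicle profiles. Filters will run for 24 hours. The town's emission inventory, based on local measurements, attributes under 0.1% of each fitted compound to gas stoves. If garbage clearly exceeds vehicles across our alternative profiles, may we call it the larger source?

A known emitter is missing from this model, which can pass its emissions to the sources that remain. Omitted gas can inflate garbage despite triphenylbenzene, probably because a source with little carbon may still supply much of a fitted PAH. That needs an appreciable share of some marker, and here gas supplies almost none of any. There is practically nothing to reassign, so the omission is reasonable and the ranking would stand.

1. Fit the four sources as drafted.
2. Review residuals and collinearity as usual.
3. Report garbage as the larger source, with its range across profiles.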